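An electrophysiologist naturally assumes that waiting reveals a treatment's full effect. But when trypsin activates sodium channels in kidney tubules, current peaks in about three to five minutes and then falls, probably through channel degradation. Patience yields an underestimate.

Pharmacologists meet a similar problem when using cycloheximide to ask whether gene induction requires new protein. Some transcripts are held back initially but recover, probably through stress signals and missing repressors, and so are misclassified. In each case, the final sample has lost the early contrast.

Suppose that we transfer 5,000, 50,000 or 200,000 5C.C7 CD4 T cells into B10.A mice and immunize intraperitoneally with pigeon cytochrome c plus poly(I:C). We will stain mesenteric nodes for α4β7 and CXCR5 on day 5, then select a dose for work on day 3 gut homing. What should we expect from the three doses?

The test comes two days after the stage it must represent, long enough for a difference to dissolve. Cell number replaces trypsin or cycloheximide, and α4β7 replaces current or RNA. The doses may look interchangeable even if they differ earlier.

With OT-II cells, 50,000–200,000 precursors increase the day 3 α4β7+ fraction over 5,000, opposite to what competition suggests. Day 5 fractions match, and CXCR5+ frequency and relative egress show no detectable effect. The mechanism is unknown, so suspect this for 5C.C7 and check:

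1. Run all three doses with identical immunization.
2. Collect nodes on days 3 and 5.
3. Subtract low-dose from high-dose percentages, with confidence intervals. A similar bias should appear as a positive difference shrinking toward zero.
4. Adopt the lowest dose providing enough events.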